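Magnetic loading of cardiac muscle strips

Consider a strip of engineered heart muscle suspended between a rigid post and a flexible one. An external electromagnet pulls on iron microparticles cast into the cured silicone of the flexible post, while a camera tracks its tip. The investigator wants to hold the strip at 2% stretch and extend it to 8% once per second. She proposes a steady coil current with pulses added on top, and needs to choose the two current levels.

Use the proposed steady current with added pulses, and calibrate both levels from the camera images.

A background field is a problem when loose particles are used to pace a heart. Those particles apparently excite the wall by loosening and striking it again, so the field must be off for most of each cycle. In this device, the iron is fixed within the post and transmits force through it continuously. There is no impact to preserve, and switching off would simply remove the intended preload.

To calibrate, measure the relaxed strip's length with the coil off. Raise the current in small steps, and calculate strain as the change in length divided by that initial length, taking readings between contractions. Choose the current that gives 2% as the baseline and the current that gives 8% as the peak.

Then run the waveform at 1 Hz and confirm both strains on video, lengthening the pulse if the post has too little time to reach its target. Monitor bath temperature, since continuous current warms the coil, and recalibrate as the tissue matures.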